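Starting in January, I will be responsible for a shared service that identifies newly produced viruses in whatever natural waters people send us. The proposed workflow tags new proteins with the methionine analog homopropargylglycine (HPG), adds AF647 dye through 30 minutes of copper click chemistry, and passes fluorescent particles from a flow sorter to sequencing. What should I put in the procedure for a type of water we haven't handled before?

I should run each unfamiliar water at both 30 minutes and six hours of click labeling, with an untagged control for each time. Pacific coastal viruses can disappear into noise after the short reaction, while the long one gives brighter particles, less background and sequenceable DNA. Mediterranean coastal viruses sort adequately after 30 minutes. A single fixed time could therefore cost a client either viruses or most of a working day.

First I will incubate portions with and without 10 µM HPG for five days, matching the source's temperature and day length. I will collect particles on 100 kDa filters, rinse with 0.02 µm-filtered phosphate-buffered saline, and split each concentrate between the two times.

All solutions get argon bubbling. Every tube gets fresh reagents, to 250 µL, at 0.5 mM CuSO₄, 2.5 mM THPTA copper ligand, 25 mM aminoguanidine, 25 mM sodium ascorbate and 0.1 µM AF647-picolyl-azide. Reactions run closed, away from light, at room temperature.

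Next come matching washes, SYBR Gold for nucleic acids, and microscopy to verify both stains. Without altering instrument settings, I will view AF647 against side scatter and ask how many events clear each time's control, and by how much. For a blurred population I can try 0.2 µm filtration, warning the client that most cells and many giant viruses will be lost.

Sorted particles then undergo lysis, multiple displacement amplification and sequencing. Requests for intact genomes get a separate damage assessment.

A client is bound to ask, "Is six hours a dependable rescue, and what happens if you still see nothing?"

It works in Pacific coastal water, but I can't promise it for a new source. With no separation at either time, I will investigate whether cells took up HPG, whether reagents were fresh and whether free dye washed out. When both work alike, or the shorter wins, I will use 30 minutes. When six hours wins and a small sort produces viral sequences, it becomes our procedure for that water.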